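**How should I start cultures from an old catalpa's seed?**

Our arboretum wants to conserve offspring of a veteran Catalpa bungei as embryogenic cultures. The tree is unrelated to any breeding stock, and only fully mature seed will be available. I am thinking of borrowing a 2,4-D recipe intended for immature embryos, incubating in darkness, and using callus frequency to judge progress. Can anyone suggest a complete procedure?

**Best answer**

Don't stake the collection on that recipe. It is appropriate for immature embryos, but mature ones from half-sib family 12–13 respond to 2,4-D with little cytokinin by making only brown callus, which dies after extended subculture. With benzyladenine (BA) and a little naphthaleneacetic acid (NAA), just over half give green callus, probably because the balance favors cytokinin. Your tree is a different source, so check the following route on part of your seed.

1. Prepare MS with 0.2 mg/L NAA, 3% sucrose and 0.3% Phytagel, at pH 5.6–5.8. Make versions with 1.0, 1.5 and 2.0 mg/L BA. The middle dose is the choice for family 12–13, which browns more at the highest.

2. Surface-sterilize the seed, plate whole embryos, and incubate at 25°C. The ideal lighting isn't settled, but I would use 16-hour days at about 40 µmol/m²/s. If you choose darkness, keep a few plates lit and compare before discarding pale tissue.

3. When cotyledons, hypocotyl and plumule emerge, culture them separately on the same medium. Subculture every three weeks.

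4. At 20 days, count green, yellow and brown callus separately, because overall frequency includes tissue that may die. Favor the dose giving green callus with little browning. Green callus can yield plantlets, although it isn't proven superior to yellow.

5. Put compact green pieces on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, with 16-hour days at about 50 µmol/m²/s.

6. Move those that become yellow-green to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, and allow about six weeks. Family 12–13 forms no embryogenic callus on DKW with these hormones, though some other sources do culture successfully on DKW.

Even in that family, the stage rates imply only three or four embryogenic calli per hundred explants. Make the pilot generous, then commit your remaining seed to the BA dose that leads to embryos.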